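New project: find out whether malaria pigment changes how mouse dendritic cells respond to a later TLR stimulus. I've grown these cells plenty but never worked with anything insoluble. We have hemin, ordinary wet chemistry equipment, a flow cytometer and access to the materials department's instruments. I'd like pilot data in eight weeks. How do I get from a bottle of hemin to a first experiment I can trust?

Make one batch of β-hematin, the synthetic form of the pigment, verify it, and run a pretreatment and challenge experiment.

1. In weeks 1 and 2, dissolve 500 mg hemin in 100 ml of degassed 0.1 M NaOH, stirring gently for 30 minutes. Add propionic acid dropwise over 20 minutes with stirring to about pH 4, then heat unstirred at 70°C for 18 hours. Rushing the acid or overheating favors aggregated nanocrystals. Use endotoxin-free water and baked glassware. Wash repeatedly with water and 0.1 M bicarbonate at pH 9 until the washes are colorless, then with methanol and sterile water.
2. In week 3, take a dried sample to the materials department. Look for FTIR bands near 1660 and 1210 cm⁻¹, compare powder diffraction with the published pattern, and get electron micrographs, because FTIR cannot show size. Aim for uniform, parasite-sized crystals of 0.8 to 1 µm, and remake the batch if they are nearer 0.1 µm. Nanocrystals can stimulate mouse macrophages more per microgram, though dendritic cells may differ. Test endotoxin with a spike recovery control.
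3. In week 4, quantify the stock by dissolving a sample in NaOH and reading against hemin standards. Store it dark at 4°C. Bath sonicate before use and vortex between additions, since it settles quickly. Never filter sterilize it. Try 10, 30 and 100 µg/ml on your cells, checking viability and uptake by polarized light microscopy.
4. In weeks 5 to 7, pretreat for 18 to 24 hours at nontoxic doses, wash, and challenge with a submaximal LPS dose, around 10 ng/ml. Include untreated, pigment-only and LPS-only wells, plus latex beads with and without LPS to control for particle loading. Use three independent mice, keeping volume per well constant.
5. Measure TNF at 6 hours, and IL-12p40, IL-10, CD86, CD40 and MHC II at 24 hours. Spin supernatants before ELISA, and run unstained loaded cells, because pigment changes scatter and can distort fluorescence. Keep week 8 for repeats.

Leave CpG until later, since pigment binds DNA and complicates interpretation. If synthesis stalls by week 3, buy synthetic hemozoin and check its size too. Parasite-derived pigment is the better follow-up for physiological relevance, as it carries lipids, proteins and DNA that yours will lack. Run the two side by side at equal heme doses, since yours could understate or overstate its effect.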